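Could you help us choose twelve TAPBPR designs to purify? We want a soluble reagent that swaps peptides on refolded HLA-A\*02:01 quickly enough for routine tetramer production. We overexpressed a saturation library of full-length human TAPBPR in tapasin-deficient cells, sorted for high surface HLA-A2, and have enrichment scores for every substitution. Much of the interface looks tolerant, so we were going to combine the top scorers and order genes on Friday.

Hold the order, because those scores may reward an activity your reagent cannot use. Your reagent must act on folded HLA. Natively anchored TAPBPR can rescue without binding it, as the TN6 mutant does, most likely by helping immature molecules inside the cell. Some of your apparent tolerance could conceal lost editing.

1. Move the luminal domain onto an HLA-G transmembrane anchor, allowing it to traffic to the surface.
2. Compare TN6 with wild type under each anchor, using (TN6 − vector)/(wild type − vector) on HLA-A2 fluorescence. Anticipate a high ratio for your original construct, and require one near zero for the new one. Support comes from just one cell line, so check yours, along with total and surface TAPBPR.
3. Repeat the sort with the re-anchored library.
4. Keep your existing scores as the comparator. Build the twelve designs from substitutions at tolerant positions that enrich more in the new sort, looking first beside the HLA α2 helix.
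5. Titrate each purified design in a fluorescent peptide polarization assay. Extract single-exponential rates and take forward the design whose rate climbs most steeply with concentration.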